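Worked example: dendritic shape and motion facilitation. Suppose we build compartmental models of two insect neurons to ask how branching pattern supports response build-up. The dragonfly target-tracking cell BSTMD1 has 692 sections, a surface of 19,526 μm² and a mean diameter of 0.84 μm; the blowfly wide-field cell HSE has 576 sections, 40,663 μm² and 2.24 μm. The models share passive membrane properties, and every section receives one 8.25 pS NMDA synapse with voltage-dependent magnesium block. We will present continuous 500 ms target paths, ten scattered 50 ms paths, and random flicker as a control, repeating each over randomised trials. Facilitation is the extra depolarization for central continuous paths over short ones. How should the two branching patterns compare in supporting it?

Let's follow the signal from the target to the final subtraction. A path activates synapses, and we have assigned those per section. BSTMD1 therefore has one per 28 μm² and HSE one per 71 μm². Before branching has done anything, we have given the dragonfly cell 2.5 times the conductance per unit membrane.

Next, the charge enters a dendrite, where it can charge the local membrane, leak out or flow away along the cable. The input resistance of a long cable scales as diameter to the power −3/2, so HSE's 2.7-fold thicker branches give roughly a quarter of the local voltage for the same current. Mean diameters make that only a rough estimate, but it points the same way.

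Whatever voltage remains must then relieve magnesium block at the next synapses along the path. This is the step that amplifies the build-up, and it is steeply nonlinear. With too little drive, the channels stay mostly blocked and inputs add almost linearly. With too much, even short paths approach saturation. Our final subtraction is large only between those extremes.

Could the mismatch in drive be too small to matter? NMDA conductance changes about e-fold per 16 mV under strong block, and feedback magnifies that, so a 2.5- to fourfold difference can easily put one cell in the regenerative range and leave the other below it. Random flicker cannot correct this, because it inherits the same mismatch.

If 8.25 pS suits BSTMD1, we should see facilitation there and little in HSE, but that would not show that its branching pattern is worse. HSE will probably facilitate too once driven adequately. We should sweep conductance in both models, including roughly 20 to 40 pS for HSE, and compare facilitation at matched short-path depolarization. To isolate branching, we should also match diameters and synapse density. Only a difference surviving those adjustments can rank the two patterns.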